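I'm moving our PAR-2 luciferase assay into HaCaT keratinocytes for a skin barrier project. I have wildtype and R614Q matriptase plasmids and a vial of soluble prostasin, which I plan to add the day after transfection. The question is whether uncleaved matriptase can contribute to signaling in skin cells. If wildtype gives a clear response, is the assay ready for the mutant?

Not yet, because that response only tells you that your prostasin stimulates cleavable matriptase. In HEK293 cells, wildtype passes this very test while R614Q stays silent, although R614Q signals once active prostasin is coexpressed in the membrane along with HAI-1. It isn't established that keratinocytes give the same false negative, but coexpression should be your default for this mutant.

Start from the HEK293 recipe for one well of a 24-well plate. Mix matriptase, full-length active prostasin, HAI-1 and PAR-2 plasmids at 100 ng each, then add 50 ng of serum response element firefly reporter and 20 ng of Renilla. Leave the prostasin anchor intact. Include S805A matriptase, S238A prostasin and each protease by itself. These sit near background in HEK293 cells and will show you the background in yours.

Next to those wells, test R614Q with your soluble protein and identical HAI-1. Read both arms against matched wells with no matriptase plasmid. If only the cotransfected arm rises, the soluble assay is overlooking real activity. Order the prostasin and HAI-1 plasmids before starting on the mutant.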